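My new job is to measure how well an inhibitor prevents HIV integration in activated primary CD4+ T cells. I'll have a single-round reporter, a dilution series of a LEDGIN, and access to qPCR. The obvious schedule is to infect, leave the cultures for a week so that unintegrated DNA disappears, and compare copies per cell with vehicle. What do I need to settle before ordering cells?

The harvest date matters most, because everything gets divided by vehicle, and vehicle doesn't stay put. In these cells, integrated copies fall sharply from day 3 to day 7 without drug. With the LEDGIN CX014442 they also fall below the IC50, but stay stable above it. Waiting thus makes that drug look weaker, even in an integration-specific assay. Imaging wouldn't rescue me, since its late counts can actually climb with dose.

Perhaps cells expressing the reporter are outgrown while those with silenced proviruses keep up. Alternatively, unintegrated DNA might inflate the early signal while integration after washout props up the treated one. Either way, I need to check my own compound.

First, I'll set up replicate cultures for vehicle and every dose, including the highest, with enough cells for two harvests. I'll carry uninfected cells alongside.

Second, I'll extract DNA on days 3 and 7 and run nested Alu-LTR qPCR, plus CCR5 to count genomes. Reactions without Alu primers, together with the uninfected cells, will estimate background, including signal from unintegrated DNA.

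Third, I'll subtract background and calculate copies per cell as corrected copies divided by half the CCR5 copies. Each day gets its own curve, normalized to that day's vehicle.

Fourth, I'll calculate retention for every culture by dividing its day 7 copies per cell by its day 3 value. If retention changes with dose, I can't read the late counts as initial integration, although I won't have learned why. If it is similar throughout and signals exceed background, the shared loss cancels and day 7 is just as good. Signals close to background won't settle it.

The two days haven't been tested against each other for accuracy, so I'll call day 3 my working estimate. I'm ordering enough cells for both harvests and reporting both curves.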